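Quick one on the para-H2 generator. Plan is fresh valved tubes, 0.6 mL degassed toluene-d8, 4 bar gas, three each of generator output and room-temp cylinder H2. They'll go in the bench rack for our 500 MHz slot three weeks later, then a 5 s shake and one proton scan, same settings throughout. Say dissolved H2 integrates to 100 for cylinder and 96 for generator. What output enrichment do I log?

Only ortho-H2 gives a signal, and room-temperature hydrogen is 75% ortho. Your ratio therefore gives 0.96 × 75 = 72% ortho, or 28% para, in the tube at the time of measurement.

The trouble is the three weeks on the bench. Para-H2 relaxes back towards 25% through contact with the solvent, paramagnetic sites on the glass and any residual oxygen. In ordinary NMR tubes that typically takes somewhere from hours to days, and degassing only slows it. Even with a generous one-week time constant, just 5% of the excess would survive, so 90% para would end up at about 28%. A barely working generator could give the same reading, and a 4% difference could also come from filling variation or a slow leak. You can't correct backwards reliably from that.

Fill both sets just before the slot and measure within minutes, using para fraction = 1 − 0.75 × (generator integral/cylinder integral). For the stored tubes, log the output enrichment as undetermined.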